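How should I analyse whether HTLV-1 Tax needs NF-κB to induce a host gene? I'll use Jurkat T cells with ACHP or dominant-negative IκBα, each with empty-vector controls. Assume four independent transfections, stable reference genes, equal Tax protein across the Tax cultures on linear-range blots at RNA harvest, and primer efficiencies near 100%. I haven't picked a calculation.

Your two blocks invite the question of whether one fault could fool both, in which case the second adds little. That happens with airway cilia, where two video measures drawn from the same pixels can both suggest activity in largely dead tissue.

The candidate here is that suppressing NF-κB can destabilise Tax, making any of its targets look NF-κB-dependent. Labs disagree about this, so it needs checking in each system. However, it requires Tax protein to fall, and the blots you specify are that check. With equal Tax, the confound is absent.

Use ordinary ΔΔCt. Calculate induction over the matching empty-vector control, then compare blocked and unblocked conditions across your four transfections. Reduced induction supports a requirement for NF-κB.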